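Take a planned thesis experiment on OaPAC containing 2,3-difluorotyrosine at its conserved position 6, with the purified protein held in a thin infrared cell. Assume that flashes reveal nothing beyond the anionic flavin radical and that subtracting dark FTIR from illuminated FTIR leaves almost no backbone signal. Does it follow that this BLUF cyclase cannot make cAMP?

A flash's light-state signal scales with the fraction converted per flash. In a two-state picture, difference FTIR scales with f(light) − f(dark), where f is the switched fraction. Saturated catalysis instead follows v = [E][f × k(on) + (1 − f) × k(off)], with k denoting each state's turnover. Neither spectrum supplies f itself or either k, so neither implies v = 0.

This variant actually has near-wild-type efficiency under steady light, for reasons still unknown. Measure v at saturating ATP in darkness and continuous blue light, against wild type and a blank. If light increases it, conclude that the enzyme is photoactive.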